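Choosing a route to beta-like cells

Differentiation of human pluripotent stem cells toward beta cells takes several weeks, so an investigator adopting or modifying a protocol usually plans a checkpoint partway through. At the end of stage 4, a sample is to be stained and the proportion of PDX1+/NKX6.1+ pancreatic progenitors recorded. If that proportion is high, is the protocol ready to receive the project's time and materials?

Approval on that basis can cost the entire differentiation. At least one protocol without BMP inhibition produces many double-positive cells that also express CDX2, an intestinal marker, and yield scarcely any beta-like cells. A sound checkpoint therefore tests both identity and response.

For identity, add CDX2 to the stain, with definitive endoderm as the negative control. Report triple-positive cells as a proportion of PDX1+/NKX6.1+ cells, since CDX2 outside that population occurs in productive cultures too. For response, expose a sister well to the intended endocrine induction for three days and score NEUROD1 and NKX2.2. Both are needed because no CDX2 threshold is established.

A weak response with little co-expression directs attention first to the induction recipe. A weak response with extensive co-expression, in a protocol lacking BMP inhibition, calls for 50 ng/mL Noggin throughout stages 2–4. This raises yield in the protocol known to fail, though not necessarily to normal levels. Its effects vary by line and protocol, so run the original beside it.

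Complete the induction, and commit to the version whose C-peptide+/NKX6.1+ yield best serves the project.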